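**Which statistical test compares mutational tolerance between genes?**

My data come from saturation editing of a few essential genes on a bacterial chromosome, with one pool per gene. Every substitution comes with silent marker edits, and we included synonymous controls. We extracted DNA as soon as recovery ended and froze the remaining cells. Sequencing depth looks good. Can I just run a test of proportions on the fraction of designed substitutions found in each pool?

The detail that matters is that you extracted DNA as soon as recovery ended. Even after two days, some cells with lethal edits are still in the pool, and how quickly they go depends on the gene. Your fractions are therefore probably inflated by unequal amounts, and a significant test could merely reflect different speeds of loss. There is no established correction, so go back to the freezer.

1. Use your existing reads to estimate editing coverage from the share of synonymous controls detected.
2. Grow each pool overnight and save a sample as generation zero.
3. Start three cultures per pool and dilute before OD600 exceeds 0.5. Move roughly 1,000 edited cells per variant each time. If only a tenth are edited, that means 10,000 total cells per variant.
4. Add up log2(final OD/starting OD) across passages, and sequence at 5, 10 and 15 generations.
5. With depth per variant kept comparable, graph the share of edits having fewer than about ten reads against generations. **Pick a single endpoint at which all the curves have largely flattened.** Support for 15 comes from few genes and conditions, so go longer if any of yours is still rising. If all are stable, further growth adds little.
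6. At that endpoint, divide substitutions present by substitutions designed. Count only reads containing both the substitution and its silent markers, to suppress sequencing errors. Report how far each estimate fell from its recovery value.

Further growth can also cost you slow but viable variants. For those starting with five or more reads, fit log frequency against generations, weight by inverse Poisson variance, and subtract the modal slope. Label strongly negative survivors as impaired or still disappearing.

Before comparing genes, check that catalytic substitutions have dropped out and that independently built libraries agree. Remake surprising survivors one at a time. Also confirm that each gene is essential in your medium, because otherwise survival does not report function.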